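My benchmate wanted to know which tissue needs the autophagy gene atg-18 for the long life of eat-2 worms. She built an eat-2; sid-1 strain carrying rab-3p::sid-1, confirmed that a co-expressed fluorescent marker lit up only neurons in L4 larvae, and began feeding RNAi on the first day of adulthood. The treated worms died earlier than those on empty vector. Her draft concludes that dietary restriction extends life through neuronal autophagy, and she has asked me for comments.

The conclusion rests on a picture of larvae, whereas the worms spent weeks on RNAi as adults. From roughly the fifth adult day, *rab-3* constructs can also be expressed in the intestine, especially its posterior end, and *sid-1* driven this way can permit intestinal RNAi. Losing gut autophagy alone can cost dietary-restricted worms roughly a tenth to a fifth of their lifespan, enough to explain a modest effect entirely. Leakage has not been shown to cause such an effect, so she should test the possibility.

She should photograph the marker on days 1, 5 and 10 beside equally old nontransgenic worms, and test the strain with *elt-2*, *bli-3* and *unc-112* RNAi. Above all, she should measure whether RNAi silences a gut reporter in aged adults. RNAi-competent and unrescued animals belong in each RNAi test, and *atg-18* RNAi should leave unrescued lifespan unchanged.

She should then silence *atg-18* in an *eat-2* strain with *nhx-2p::rde-1* rescue. Comparable shortening leaves both tissues in play, while none, with knockdown confirmed, supports neurons. For now, her draft should call a neuronal requirement possible but unproven.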